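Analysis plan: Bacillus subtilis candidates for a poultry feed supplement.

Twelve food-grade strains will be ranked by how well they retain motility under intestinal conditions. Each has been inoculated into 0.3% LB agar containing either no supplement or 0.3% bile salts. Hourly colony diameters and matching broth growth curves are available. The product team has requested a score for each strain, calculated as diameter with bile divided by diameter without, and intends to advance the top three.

**Interpretation of existing data.** The requested ratio will be labelled as relative spreading of unresolved cause. As little as 0.1% bile salts can weaken 0.3% agar, so an inhibited strain could still score one or higher. Neither growth normalisation nor a non-motile reference resolves this. No numerical correction will be applied, because the evidence is qualitative, rests on a single bile preparation, and does not establish the size of the bias.

**Primary outcome.** Ranking will rest chiefly on microscopy, which maintains exposure without involving a gel. Each strain will be grown and filmed in broth with and without bile. Motile fraction and speed (path length divided by elapsed time) will be compared, with independent cultures as replicates.

**Supporting plate work.**

1. Sterile bile gels at 3.0, 3.5, 4.0 and 4.5 g agar per litre will be compared with the bile-free 3.0 g per litre reference. Firmness will be judged from the depth reached by identical small beads after a fixed interval at incubation temperature.
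2. The formulation nearest the reference will be selected without consulting colony diameters, since matching those would remove the effect of interest. If our bile leaves firmness unaltered, the original recipe will stand.
3. Strains will be assayed on the matched pair and at adjacent agar concentrations in both media, because matching firmness may not match pore structure.
4. Separately, mid-log cultures grown with and without bile will be gently washed, transferred immediately to identical bile-free plates, and measured early. This holds the gel constant but may miss a reversible response. A null result will therefore not count as proof of retained motility in bile.

**Decision rule.** Expansion rate will be plotted against firmness for each strain. A curve common to both media will be considered compatible with softening alone. An offset at comparable firmness will support a cellular response, particularly where growth rates are similar and microscopy points the same way.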